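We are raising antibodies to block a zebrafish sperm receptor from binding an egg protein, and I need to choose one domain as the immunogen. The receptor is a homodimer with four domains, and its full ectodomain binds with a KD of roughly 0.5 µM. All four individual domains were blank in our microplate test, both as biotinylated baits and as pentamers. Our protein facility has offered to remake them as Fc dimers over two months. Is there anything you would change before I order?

I would postpone the order and book a surface plasmon resonance run for all four blank domains. Your immunogen may already be in the freezer. Pentamer plate tests can miss a homodimer's binding domain in either orientation even when it has essentially normal affinity on a chip. Nobody knows how common this is, so treat the run as a check that may or may not succeed.

1. Put about 150 response units of biotinylated tag on a streptavidin reference surface. For each domain and the full ectodomain, scale that amount by construct mass divided by tag mass.
2. Gel-filter the egg protein just beforehand, and inject the monomer at 0.05 to 5 µM and 20 µl/min.
3. Subtract the reference and fit plateau response against concentration C with R = Rmax × C / (KD + C).
4. Repeat with new preparations, retrying negatives on denser surfaces with a matching reference.

Choose the domain that saturates specifically with a KD close to the full ectodomain's. Should none qualify, assess folding and oligomeric state, and then order the Fc dimers together with adjacent domain pairs.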